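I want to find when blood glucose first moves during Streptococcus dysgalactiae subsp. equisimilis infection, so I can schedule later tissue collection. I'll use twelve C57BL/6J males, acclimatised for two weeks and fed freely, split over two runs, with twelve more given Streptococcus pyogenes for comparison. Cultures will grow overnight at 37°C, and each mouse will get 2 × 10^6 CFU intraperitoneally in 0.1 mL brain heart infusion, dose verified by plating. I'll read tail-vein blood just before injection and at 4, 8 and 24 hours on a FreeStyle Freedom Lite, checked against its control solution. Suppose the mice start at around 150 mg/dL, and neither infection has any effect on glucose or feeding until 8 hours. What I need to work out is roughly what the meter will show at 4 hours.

Let's start from 150 mg/dL and ask what could move it by 4 hours, given that we've assumed the infection does nothing to glucose or feeding yet.

First, we're injecting a nutrient broth. Standard brain heart infusion contains about 2 g/L glucose, so 0.1 mL delivers at most 0.2 mg, and less if the bacteria have already grown in it. A glucose tolerance test gives a 25 g mouse about 25 to 50 mg, and even that is largely cleared in two hours. We're over a hundredfold below that dose and waiting twice as long. The peptides add only a few milligrams of nutrient, which is trivial for an animal eating several grams a day.

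Next, we have the stress of injection and tail bleeding. Handling can raise glucose by a few tens of mg/dL, but that usually settles within an hour or two, so the injection response should be gone by our reading. The 4-hour bleed could cause its own rise if we restrain the mouse for several minutes. With a quick sample, that rise is small, and our baseline was taken in the same way.

Finally, the clock has moved. If we inject in the morning, the mice will eat little over the next four hours, and glucose may drift by roughly 10 to 20 mg/dL. That is comparable to ordinary meter and animal scatter, and it affects both groups alike. It would matter only if we tried to call a very small change the onset, in which case we'd want broth-only mice on the same schedule.

So we should expect the meter to show about 150 mg/dL at 4 hours in both groups, with means roughly between 135 and 165 and individual mice spread more widely. Under our assumption, the first infection-driven change would appear at the 8-hour or 24-hour reading.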